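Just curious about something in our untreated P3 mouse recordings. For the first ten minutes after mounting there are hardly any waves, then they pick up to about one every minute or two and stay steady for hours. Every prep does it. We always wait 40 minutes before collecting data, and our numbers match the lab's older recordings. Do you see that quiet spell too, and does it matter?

A quiet spell after mounting is common in isolated neonatal retina, and in your case it doesn't matter. One wave every minute or two is about right for the cholinergic waves at P3, and hours of steady activity that match the lab's older recordings are good evidence of healthy tissue.

The retina is most likely just settling after dissection and handling. It has been cut, flattened and moved into a new bath, and its temperature, oxygenation, pH and ion gradients all take a little while to stabilize. Wave frequency is quite sensitive to temperature, so warming up may account for much of it. Handling may also depolarize the starburst amacrine cells that initiate waves, leaving them temporarily less excitable. It is hard to say which dominates on your rig, and you don't need to find out.

Your 40 minute wait clears that period comfortably and falls within the usual 30 to 60 minutes of equilibration. Keep it the same across preps, mention it in your methods, and carry on as you are.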